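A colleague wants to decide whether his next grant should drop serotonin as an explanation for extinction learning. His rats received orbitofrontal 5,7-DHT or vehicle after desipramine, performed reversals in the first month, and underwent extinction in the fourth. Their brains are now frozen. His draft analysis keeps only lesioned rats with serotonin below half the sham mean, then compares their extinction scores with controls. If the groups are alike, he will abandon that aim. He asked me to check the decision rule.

This rule cannot support the grant decision, because the rats may have had normal serotonin during extinction. Local infusions largely spare the raphe, and orbitofrontal content can return from roughly 20% of sham at three weeks to roughly 100% by about three months. Medial prefrontal cortex recovers less completely, so experience there is a poor guide. He should expect his frozen samples to resemble shams. The cutoff would discard most lesioned rats and might select the remainder largely on noise.

He should remove the cutoff, analyze the animals as assigned, and present terminal chemistry as a description of recovery. An early reversal impairment would be compatible with normal final levels. A null extinction result would leave his question open.

To settle it, he needs to do the following.

1. Chart a new experiment in weeks from surgery, with extinction beginning around week three.

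2. Give a parallel cohort the same lesion or sham infusions, and take its tissue on the day extinction begins. Add a second collection if the argument requires depletion throughout testing.

3. Size that cohort at about 16 × (SD/difference)² + 1 per group, for 80% power at a two-sided alpha of 0.05. An assumed SD of 35 percentage points and a cautious 70-point deficit give five, before attrition. His own variance should replace that assumption.

4. Compare raw serotonin, dopamine and noradrenaline concentrations with shams in the target and surrounding cortex. He should avoid ratios to medial prefrontal serotonin, which can increase after these lesions.

5. Decide about the aim from behavior measured during verified depletion, remembering that the verification applies to the procedure and cannot confirm individual rats.

The course of recovery is too sparsely known to reconstruct his old animals' levels week by week. Intermediate pilot collections would establish it under his conditions.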